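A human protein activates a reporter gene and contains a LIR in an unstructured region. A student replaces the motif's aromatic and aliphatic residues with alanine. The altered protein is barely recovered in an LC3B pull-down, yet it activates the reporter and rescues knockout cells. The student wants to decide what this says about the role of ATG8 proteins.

**1. Has the student shown that ATG8 binding is dispensable?**

No. Two alanines can disrupt LC3B binding while leaving most paralogs attached and able to support activity. Normal function is uninformative until those interactions are measured.

**2. What experiment is missing?**

The student should also delete the core and its C-terminal flank, initially −1 through +8 from the aromatic residue. Wild type and both mutants then go into pull-downs with LC3A, LC3B, LC3C, GABARAP, GABARAPL1, GABARAPL2 and a tag-only control. Binding equals recovered protein ÷ input ÷ recovered bait, scaled to wild type. "Binding-deficient" means repeatedly and strongly reduced for every paralog that wild type binds, with unchanged abundance, localization and turnover. If both mutants qualify, the smaller change is preferable.

**3. If only the deletion loses all binding and activity, is dependence proved?**

It is not, because removing residues can cause other damage, and this strategy has little evidence behind it so far. The student should verify DNA binding and deplete paralogs one at a time. Removing a relevant paralog should reduce wild-type activity while changing the deletion less.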